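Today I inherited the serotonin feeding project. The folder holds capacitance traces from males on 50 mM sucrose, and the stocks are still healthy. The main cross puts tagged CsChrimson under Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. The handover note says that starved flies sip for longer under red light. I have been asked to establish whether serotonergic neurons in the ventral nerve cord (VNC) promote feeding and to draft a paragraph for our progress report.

My first instinct is to compare lit and unlit flies and call the difference a VNC effect. That would assume the brain is free of effector. This intersection can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, and the SEL cells occupy the position of known sugar-responsive ones. I could be handing the VNC credit for something the brain does.

Microscopy therefore comes first. I will stain several flies from the actual behavioral cross for the tag and serotonin, then count labeled cells in each cluster. Meanwhile, I will treat both clusters as included.

For behavior, I need the full driver and the brain-restricted tsh-Gal80 version beside the flip-out. Those last two may share cells, so I cannot treat them as complementary halves.

I will run each fed and after about 24 hours of starvation. Since VNC serotonin slows walking, I will give two seconds of light upon food contact and titrate the intensity. Each run needs unlit siblings and illuminated genetic controls.

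I will keep sip duration apart from inter-sip intervals. If the values per fly look roughly normal, I will use Cohen's d, the mean difference over the pooled standard deviation. Otherwise I will use Cliff's delta, P(test > control) − P(test < control). Then I will compare directions across genotypes and hunger states. A reversal would settle nothing about location, because a small brain subset can oppose the whole.

If staining and behavior bear it out, my paragraph will say, "Joint activation of VNC neurons and a few SEL and PLP neurons prolonged sips in starved males."

To go further, I need a selective SEL driver or a retest with brain expression verifiably eliminated. Only persistence in that retest would justify naming the VNC alone. Feeding promotion by SEL cells and a side effect of slower walking both remain guesses.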